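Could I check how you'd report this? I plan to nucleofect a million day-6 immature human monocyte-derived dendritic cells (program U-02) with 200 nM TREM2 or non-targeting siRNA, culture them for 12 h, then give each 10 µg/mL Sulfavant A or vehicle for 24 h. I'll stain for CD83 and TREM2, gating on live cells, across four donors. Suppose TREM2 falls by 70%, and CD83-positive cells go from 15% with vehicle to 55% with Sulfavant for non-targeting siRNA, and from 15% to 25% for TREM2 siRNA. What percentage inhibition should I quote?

The quantity being inhibited is the response above vehicle. With non-targeting siRNA, Sulfavant A adds 40 percentage points of CD83-positive cells (55 minus 15). With TREM2 siRNA it adds 10 points (25 minus 15), leaving a quarter of the response. Comparing 25 directly with 55 would give about 55% inhibition, but would wrongly count the baseline as part of the response.

If this calculation misled despite satisfactory controls, the step to suspect would be nucleofection, because every arm receives it. Electrical damage and foreign RNA can mature dendritic cells or change their responsiveness. To create false inhibition, however, they would have to affect the TREM2 arm selectively or leave little room for a response. Both arms have the same pulse and RNA dose, both baselines are a modest 15%, and the control cells still rise to 55%. Some shared priming is possible, but it is unlikely to explain a 30-point gap. Live gating also limits staining artefacts from damaged cells.

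A non-targeting control also cannot reveal a sequence-specific off-target effect. That would have to remove much of the induced response while leaving baseline CD83 untouched, which is less likely than an effect of the measured TREM2 loss. A second siRNA would strengthen the attribution without altering this calculation.

The figure to quote is about 75% inhibition of the Sulfavant A-induced increase in CD83-positive cells, relative to non-targeting siRNA, from 100 × (1 − 10/40). It should be calculated for each donor using that donor's vehicle values and reported as the mean and spread, alongside the raw percentages and the 70% TREM2 reduction, without rescaling for incomplete knockdown.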